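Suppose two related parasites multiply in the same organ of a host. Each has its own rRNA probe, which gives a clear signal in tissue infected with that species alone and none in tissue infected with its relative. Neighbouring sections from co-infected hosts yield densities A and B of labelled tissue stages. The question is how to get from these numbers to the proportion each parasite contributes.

Hybridize an adjoining section of every specimen with a genus-wide probe, and count its density, G. The reason follows from how labelling works. Each parasite is either marked by its species probe or missed, even when controls look clean. Thus G = A + B + U, where U is the missed density. Dividing by A + B silently sets U to zero, favouring the better-detected species.

Use A/(A + B) only when U is within the variation between repeated genus sections. Given a larger shortfall, report A/G and B/G, with U/G left unassigned, because nothing in these counts reveals how U splits.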